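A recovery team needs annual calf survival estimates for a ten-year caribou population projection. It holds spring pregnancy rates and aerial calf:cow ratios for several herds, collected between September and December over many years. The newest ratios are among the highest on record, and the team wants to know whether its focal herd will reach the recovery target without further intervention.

Let p be the spring proportion of cows pregnant and S(t) be calf survival to day t. With negligible cow mortality, the true number of calves per cow is pS(t).

Observers instead record R(t) = pS(t)q(t), where q is the detectability of calves relative to cows overall. If mothers join conspicuous groups late, q rises through autumn. Whenever q rises proportionally faster than S falls, R increases while calves die. That mechanism is untested, so the slope must come from data.

Approximating the change as linear gives R = intercept + b × day + c × year. Fit this with random herd intercepts, separately for growth and decline, after confirming that day and year are separable. For a reference day t₀ within the sampled range, it follows that

adjusted R = R − b(t − t₀), and estimated S = adjusted R / p.

This aligns dates, although it cannot guarantee that q equals one. Because a projection compounds any survival error, run it at b and both confidence limits, including sampling error. If the target is reached in only some runs, recovery is not assured.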